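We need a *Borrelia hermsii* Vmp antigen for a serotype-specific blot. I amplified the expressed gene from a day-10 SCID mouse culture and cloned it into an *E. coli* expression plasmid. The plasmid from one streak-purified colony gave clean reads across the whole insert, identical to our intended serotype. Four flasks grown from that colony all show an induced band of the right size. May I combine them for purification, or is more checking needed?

Serotype mixtures arise in *B. hermsii* because silent vmp copies spontaneously replace the gene at the expression locus. That happens even without antibodies, which is why spirochetes taken from SCID mice around day 10 are likely to be mixed and call for earlier harvest and separate typing.

Your antigen, however, comes from one verified gene in *E. coli*. Those cells have no archive of silent vmp copies to switch to. The mouse culture may have contained several serotypes, but isolating a single plasmid clone chose one gene, and your full-length reads establish which one.

Go ahead and combine the flasks. Purify the protein as usual, check its size and purity by SDS-PAGE, and confirm its identity by immunoblot with an antibody to the intended serotype. Measure the concentration and freeze aliquots. Include an empty-vector preparation in your first blots to reveal any reactivity with host proteins, and start later batches from a frozen stock of this clone. You have no need for a harvest-time pilot or a search for serotype variants in each flask.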